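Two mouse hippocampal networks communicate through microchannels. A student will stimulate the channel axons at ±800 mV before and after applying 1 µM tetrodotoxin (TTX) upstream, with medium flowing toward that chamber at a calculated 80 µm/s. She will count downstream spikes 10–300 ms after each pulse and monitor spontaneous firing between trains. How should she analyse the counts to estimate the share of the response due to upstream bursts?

Model answer: Stimulus artefacts are the familiar threat to spike counts, but her window omits the first 10 ms, where they are concentrated.

The deeper difficulty is that she wants to measure a contribution by removing it, using a treatment that could also remove the test input. Subtraction assigns everything lost to the intended target. If the treatment spreads even a short way to the input, that target gets credit it hasn't earned.

Here the target is upstream bursting, and the input is the volley in the adjoining axons. Upstream TTX at this dose leaves only about a tenth of evoked downstream responses. It probably reaches the stimulated segments, since calculated flows may not hold in channels packed with axons. She would greatly overestimate the upstream share. Normalising to spontaneous downstream firing would not help, because that remains normal.

She needs counts obtained with upstream synapses blocked and axons still conducting. In place of TTX, she should apply 50 µM CPP plus 50 µM CNQX upstream, keep the downstream level about 2 mm higher, and exclude the first 20 minutes. After confirming that evoked upstream bursts are gone, she should express each device's downstream count relative to its baseline and compare that ratio with a sham exchange. She should expect little change in total count, and check for antagonist leakage before interpreting any large fall.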